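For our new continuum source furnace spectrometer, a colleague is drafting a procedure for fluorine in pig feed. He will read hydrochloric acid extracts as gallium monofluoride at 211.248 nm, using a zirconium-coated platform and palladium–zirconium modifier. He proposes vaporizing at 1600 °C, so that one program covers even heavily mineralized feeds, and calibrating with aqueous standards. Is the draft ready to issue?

The temperature and calibration both need revising. The signal is already declining above roughly 1200 °C, and the extra heat invites interference. In a simple 0.1 mg/L fluoride solution, 200 mg/L calcium barely matters at 1300 °C but removes about a fifth of the response at 1600 °C. Phosphate alone, at 400 mg/L phosphorus, reads about 20% and 50% high, respectively.

Why would heat make calcium troublesome? Probably calcium atomizes and ties up fluorine as CaF, though it could be affecting the modifiers. The choice of temperature is the same under either explanation.

Some bias survives at 1300 °C, including suppression by the acid. He should dilute extracts toward 0.1 mg/L fluoride, calibrate by standard addition, and inspect the spectra for phosphate overlap, which additions cannot correct. Bias sizes may differ on our instrument, so any case for running hotter needs replicate recoveries against acid-matched standards at each temperature, with calcium and phosphate added separately at our extracts' levels. The procedure should be issued with vaporization at about 1300 °C.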